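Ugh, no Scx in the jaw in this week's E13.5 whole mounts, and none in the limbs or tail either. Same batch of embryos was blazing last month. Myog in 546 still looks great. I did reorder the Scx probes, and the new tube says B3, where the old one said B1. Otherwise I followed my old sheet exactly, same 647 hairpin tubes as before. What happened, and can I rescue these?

Your new Scx probes carry B3 initiators, and your old 647 hairpins are almost certainly B1, so they had nothing to trigger them. That fits losing Scx everywhere while Myog stays bright. Check the hairpin labels to confirm. The embryos are very likely rescuable, because the Scx probes should still be bound and only need the matching amplifier.

Keep them in 5x SSCT at 4°C in the dark and get B3 h1 and h2 in 647. First check that Myog isn't also B3. It probably isn't, or you would be seeing tendons in 546, but two probe sets sharing an initiator can't be separated by color.

If the embryos are mounted or cleared in an aqueous medium, wash them thoroughly back into 5x SSCT. Pre-amplify for 30 minutes at room temperature. Meanwhile, heat h1 and h2 separately at 95°C for 90 seconds and cool them in the dark for 30 minutes. Use each at 60 nM, which is 10 µl of 3 µM stock per 500 µl of amplification buffer, and incubate overnight in the dark at room temperature. Wash as usual. Myog should survive without more hairpins. Try one or two embryos first and look at the limb and tail tendons, which are your easiest positive control.

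If the signal is weak, or the embryos were postfixed or have sat for weeks, rehybridize with the Scx probes overnight at 37°C, wash, and amplify with B3 again. Image Myog beforehand in case it fades. If that also fails, run a fresh embryo from the same batch, and contact the supplier if its limbs are blank too.

Borrowing B3 hairpins in another free channel would also work, though 488 has more autofluorescence at E13.5. Reordering Scx as B1 makes sense only if you have a lot of B1 hairpin to use up. Either way, add the initiator next to each gene on your sheet so the next reorder gets checked against it.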